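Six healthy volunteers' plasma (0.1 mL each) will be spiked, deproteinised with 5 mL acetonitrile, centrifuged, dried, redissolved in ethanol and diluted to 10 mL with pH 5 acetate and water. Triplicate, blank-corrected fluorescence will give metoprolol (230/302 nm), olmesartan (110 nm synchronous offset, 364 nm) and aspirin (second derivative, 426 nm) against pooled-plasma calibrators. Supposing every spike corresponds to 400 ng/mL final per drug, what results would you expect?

If this gave a wrong answer despite clean blanks and tight triplicates, I would look first at aspirin hydrolysis. Plasma esterases and the drying step can produce salicylate, which fluoresces much more strongly in the region you are reading. Unspiked blanks cannot reveal that. To bias the result, though, conversion must differ between the volunteers' samples and the pooled calibrators. Prompt addition of fifty volumes of acetonitrile stops the esterases, and later chemical hydrolysis should be shared by tubes processed together. I would expect some extra scatter, with substantial bias only if standing or drying times differ.

The other candidate is individual plasma background, particularly tyrosine near metoprolol's 230/302 nm setting. Most protein is removed, and the hundredfold dilution leaves at most roughly 100 ng/mL free tyrosine. Blank correction removes that contribution, or leaves only the donor's deviation from the average if you use a pooled blank. That should be small beside a 400 ng/mL spike, and the same dilution makes donor-specific quenching unlikely.

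I would expect all three drugs to read close to 400 ng/mL in all six volunteers, equivalent to 40 µg/mL in the original plasma. Apparent recoveries should be near 100%, with scatter of roughly 5 to 10%, because identically processed calibrators compensate for shared losses. That agreement would not show that the aspirin remained intact, since its signal may come largely from salicylate in both samples and calibrators.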